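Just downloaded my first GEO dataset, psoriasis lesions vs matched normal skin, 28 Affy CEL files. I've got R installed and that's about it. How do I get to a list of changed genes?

Use RMA to normalize, then limma for a paired comparison. First check the platform on the GEO page. The code below suits U133 arrays; for Gene ST or HTA, use oligo and read.celfiles() instead of affy and ReadAffy().

From GEO's sample descriptions, make samples.csv with columns file, patient and tissue (normal or lesion). Put it with the CEL files, which can stay gzipped, and run this from that folder:

```r
install.packages("BiocManager")
BiocManager::install(c("affy", "limma", "hgu133plus2.db"))
library(affy); library(limma); library(hgu133plus2.db)

s <- read.csv("samples.csv")
e <- exprs(rma(ReadAffy(filenames=s$file)))
plotMDS(e, labels=s$tissue)

tissue <- factor(s$tissue, levels=c("normal", "lesion"))
design <- model.matrix(~factor(s$patient) + tissue)
fit <- eBayes(lmFit(e, design), trend=TRUE)
res <- topTable(fit, coef="tissuelesion", number=Inf)
res$gene <- mapIds(hgu133plus2.db, rownames(res), "SYMBOL", "PROBEID")
write.csv(subset(res, adj.P.Val < 0.05 & abs(logFC) > 1), "changed.csv")
```

Swap the annotation package if your chip isn't U133 Plus 2.0. The plot should separate lesions from normal skin clearly, so check the label of any sample on the wrong side.

The output lists probe sets changed more than twofold with adjusted p below 0.05, and positive logFC means higher in lesions. Expect hundreds or more, with some genes repeated. S100A7A, SERPINB4 and PI3 should be strongly up, and if they're down, your labels are reversed.

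RMA can leave intensity-dependent skew that mimics small changes, so before relaxing the twofold cutoff, check that the cloud in plotMD(fit, coef="tissuelesion") follows zero. If it tilts or bends, apply global rank-invariant set normalization to e, which straightens each array using genes with stable ranks, and refit.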